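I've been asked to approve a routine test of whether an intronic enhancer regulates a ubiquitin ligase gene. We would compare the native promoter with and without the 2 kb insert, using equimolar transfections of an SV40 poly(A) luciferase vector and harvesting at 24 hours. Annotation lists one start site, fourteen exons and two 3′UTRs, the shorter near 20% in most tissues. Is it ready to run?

The larger plasmid would mean fewer copies per microgram, but equimolar dosing covers that. I'm less comfortable that the vector does one job much better than the gene seems to. If a test system wastes nothing at some stage, it cannot reveal an activity that reduces waste there.

That 20% suggests a weak proximal polyadenylation site, while SV40 captures practically every transcript. An enhancer can increase mature message by improving cleavage at a weak site with no extra transcription. Should ours do so, I'd see no increase and wrongly record it as inactive.

So the plan needs two more constructs. I'll duplicate the pair, exchanging all of the SV40 site for roughly 100 bp covering the proximal site and its flanking processing elements, and run the four together. A gain specific to the native ending would suggest processing, which should also show as less read-through by qPCR. I'll also schedule a perturbation of the endogenous enhancer, including a condition that activates it, with a northern blot to measure each isoform and their total.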